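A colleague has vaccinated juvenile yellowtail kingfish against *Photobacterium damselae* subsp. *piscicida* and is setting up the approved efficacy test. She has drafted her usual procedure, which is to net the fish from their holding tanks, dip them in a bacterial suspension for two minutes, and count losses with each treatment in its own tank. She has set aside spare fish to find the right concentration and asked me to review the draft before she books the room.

The draft is likely to leave too few dead controls to show protection. This bacterium seems to cross intact kingfish skin poorly, so brief dips give low, erratic mortality even at 10⁷ CFU/mL. Adjusting the concentration is unlikely to help until the fish have a consistent entry site.

With ethical approval for wounding, she should anesthetize each fish and make one 1–2 mm scalpel cut on the tail just before the dip, blind to treatment. About three weeks beforehand, she should pilot tenfold steps from 10⁴ to 10⁷ CFU/mL in cut, unvaccinated fish, using about 20 per dose across two tanks, and choose the dose giving 60–80% mortality. The evidence for cutting is thin, so the pilot should include intact fish too.

I would also mark the groups and mix them equally in every tank, which separates vaccine effects from tank effects. Uninjured fish rarely catch this infection from tankmates. Cut fish might, so she needs cut, sterile-bath controls both in the shared tanks and on separate water. Her report should acknowledge that cutting may hide protection acting at the skin.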